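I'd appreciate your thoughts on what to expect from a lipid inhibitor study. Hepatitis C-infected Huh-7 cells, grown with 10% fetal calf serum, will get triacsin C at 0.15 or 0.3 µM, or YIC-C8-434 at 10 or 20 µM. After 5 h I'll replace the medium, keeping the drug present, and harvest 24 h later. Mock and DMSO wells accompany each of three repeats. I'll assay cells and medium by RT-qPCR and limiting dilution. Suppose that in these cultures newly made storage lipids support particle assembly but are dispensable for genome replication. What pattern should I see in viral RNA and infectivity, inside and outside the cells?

I'll start from what the drugs do. Triacsin C inhibits long-chain acyl-CoA synthetases, reducing new triglyceride and cholesteryl ester, while YIC-C8-434 inhibits cholesterol esterification. Could serum lipids bypass them? Fatty acids and cholesterol taken up from serum still need these enzymes to enter storage, so I wouldn't expect much rescue.

I also wonder whether cell death could imitate an assembly defect. To explain even a fivefold fall in titre, it would have to remove about 80% of the producing cells. That seems unlikely over 29 hours with submicromolar triacsin C, or with esterification blocked in cells that aren't being loaded with cholesterol. Such a loss would also be obvious in the monolayer and in RNA yield per well, and a parallel viability reading would document any smaller effect.

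Then there is virus assembled before the drugs take hold. Your medium change at 5 hours discards what has already been released. The remaining intracellular particles turn over within hours and should be a minor contribution beside 24 hours of control production, so they might soften the effect without hiding it.

I therefore expect intracellular viral RNA to stay near the DMSO level, perhaps dipping slightly, while infectivity falls both inside the cells and in the medium, probably more at the higher doses. Only a small fraction of cellular genomes gets packaged, so blocking assembly shouldn't cause much RNA to accumulate. Extracellular RNA should fall too, though possibly less than infectivity, because RT-qPCR also counts genomes in vesicles and noninfectious particles. The most telling result is reduced intracellular infectivity with preserved intracellular RNA. A pure release block would maintain or raise intracellular infectivity, whereas a replication block would lower all four measurements.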